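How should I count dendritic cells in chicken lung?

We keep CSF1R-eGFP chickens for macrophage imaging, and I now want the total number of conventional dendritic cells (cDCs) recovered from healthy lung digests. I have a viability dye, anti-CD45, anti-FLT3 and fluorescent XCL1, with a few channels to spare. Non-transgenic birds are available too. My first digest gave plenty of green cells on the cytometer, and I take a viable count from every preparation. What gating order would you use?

Identify cDCs by FLT3 and XCR1 among all live leukocytes, and leave eGFP until the end. In the spleen of this line, roughly one cDC in five has little or no eGFP, although its surface CSF1R matches that of the others. A green parent gate discards those cells. A bright green gate loses still more, because even reporter-positive cDCs are dimmer than macrophages.

1. Acquire without an eGFP threshold, draw a generous leukocyte scatter gate, and select singlets.
2. Exclude cells that take up the viability dye. XCL1 is your probe for XCR1, but it also sticks to dead cells.
3. Keep CD45-positive cells.
4. Display FLT3 against XCL1 binding for everything left, green or otherwise, and gate the FLT3-high XCR1-positive cluster. Set the XCR1 boundary with a fluorescence-minus-one control and the FLT3 boundary at the bottom of the distinct bright cluster. Taking every FLT3-positive cell would overcount.
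5. If you like, split the final population by eGFP against a non-transgenic bird. Both parts belong in your total.
6. Calculate cDCs recovered as (step 4 events ÷ live singlet events) × viable cells from the same digest.

Then check that nearly all FLT3-high cells bind XCL1. If the final gate has no eGFP-negative or low cells, look for a leftover green gate or threshold before believing it. Use your spare channels to confirm that both fractions are MHCII-high and negative for MRC1L-B (KUL01), CD3 and Bu-1. MHCII alone will not do, since macrophage-like cells can also be bright for it.

These gates come from spleen, so revalidate them in lung, ideally with spleen from the same bird alongside. Other dendritic cell types could also lie below the FLT3-high gate. Finally, the one-in-five figure has thin support, from young birds of one line, so measure the share in each lung and do not use it as a correction factor.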